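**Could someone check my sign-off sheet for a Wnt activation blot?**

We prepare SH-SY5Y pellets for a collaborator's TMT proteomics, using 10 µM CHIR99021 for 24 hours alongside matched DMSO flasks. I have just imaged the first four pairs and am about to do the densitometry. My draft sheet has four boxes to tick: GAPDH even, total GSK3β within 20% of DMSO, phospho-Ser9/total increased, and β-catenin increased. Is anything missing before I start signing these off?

**Best answer:** Remove your second and third boxes. Besides inhibiting GSK3β, CHIR99021 can reduce its abundance at your dose and duration in these cells, so the 20% window could discard properly treated pellets. The same loss can tick your ratio box by itself. If phospho-Ser9 stayed level while total dropped to two thirds, the ratio would climb by half. The drug does not need Ser9 phosphorylation to work anyway.

Quantify the three targets individually:

Fold change = (target/GAPDH in treated) ÷ (target/GAPDH in matched DMSO).

Sign off when GAPDH is comparable and β-catenin clears your cutoff. There is no universal value, so choose one beyond DMSO-to-DMSO variation using several independent pilot batches, ideally verified by AXIN2 induction. Make sure that those batches pass and that DMSO-only pairs fail.

State on the sheet that reduced GSK3β is acceptable, and list phospho and total next to any ratio. The usual size of the reduction is not established, so let your pilots show what to expect. If every band fades together, investigate loading, transfer or degradation.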